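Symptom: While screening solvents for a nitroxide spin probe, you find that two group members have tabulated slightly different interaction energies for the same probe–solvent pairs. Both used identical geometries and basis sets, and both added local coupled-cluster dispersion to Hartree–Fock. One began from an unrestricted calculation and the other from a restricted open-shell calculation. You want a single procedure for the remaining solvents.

The dispersion energy of a radical complex hardly depends on the reference determinant, so such discrepancies arise mainly in the Hartree–Fock term. You can choose that term separately. Although the dispersion step of this method, HFLD, requires restricted orbitals, matching the other term to them buys no general gain in accuracy.

Standardize on unrestricted Hartree–Fock (UHF). Subtract the counterpoise-corrected UHF energies of probe and solvent from the UHF energy of the pair. Then add the dispersion obtained with quasi-restricted orbitals (QROs), taking care not to copy the QRO reference energies into the subtraction.

UHF tends to be better for hydrated aromatic radical cations and about as good on average elsewhere, so an advantage for nitroxides is not assured. Test one pair against DLPNO-CCSD(T). MP2 is no substitute, because its trouble with UHF does not transfer to HFLD.

Reconsider only if ⟨S²⟩ for the probe or pair lies well above 0.75, taking an excess of 0.2 as a loose warning. In that event, compute restricted open-shell and QRO totals too, and compare them with your coupled-cluster check.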